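How much of a signal belongs to the label? In mouse inner ears stored for weeks in dibenzyl ether, one tissue acquires fluorescence that imitates antibody staining. Nobody knows why, and controls must be stored just as long to show it.

In weakly labelled adrenal cells, calcium responses look too small relative to resting brightness, probably because much of that brightness is the cell's own. Both specimens add a background whose importance varies from sample to sample.

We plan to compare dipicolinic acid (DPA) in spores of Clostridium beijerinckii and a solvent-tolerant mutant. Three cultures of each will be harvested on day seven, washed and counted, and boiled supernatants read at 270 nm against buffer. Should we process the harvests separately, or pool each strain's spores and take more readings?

Here DPA is the label, and other absorbing compounds are the background. As in the ear, they would supply false signal, perhaps disguising a deficient mutant. Pooling would also conceal their variation between harvests.

In C. difficile, nearly DPA-free spores can give high A270 even unboiled. That is only grounds for suspicion in this species, but it means that matching boiled values cannot certify normal DPA.

Keep the harvests separate, and give each its own control. Boil one aliquot for an hour while an equal one stays at 37°C, pellet both, and subtract the unboiled reading. Confirm with terbium fluorescence, which should show a corresponding increase if boiling really releases DPA.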